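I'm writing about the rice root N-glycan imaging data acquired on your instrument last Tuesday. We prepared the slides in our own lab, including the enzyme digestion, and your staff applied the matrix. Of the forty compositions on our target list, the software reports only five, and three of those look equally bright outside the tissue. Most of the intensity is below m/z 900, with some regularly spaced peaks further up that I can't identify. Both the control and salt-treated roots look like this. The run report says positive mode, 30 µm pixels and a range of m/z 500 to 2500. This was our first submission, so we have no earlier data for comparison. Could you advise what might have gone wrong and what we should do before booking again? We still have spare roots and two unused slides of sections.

My best bet is poor glycan release. Which enzyme did you use, and were the roots fixed? PNGase F cannot remove the core α1,3-fucosylated glycans common in plants, so you would need an acidic PNGase such as H+, near pH 2.6. If high-mannose glycans are also missing, suspect unfixed tissue, inactive enzyme, inadequate retrieval or a dry incubation chamber. Fresh-frozen plant sections can yield almost nothing, possibly because glycoproteins wash away.

The low-mass signal and three off-tissue hits are probably matrix background. Check the spacing of the higher peaks: 162 or 132 suggests plant polysaccharides, while 44 suggests polymer from embedding medium or detergent. Both call for more thorough washing before retrieval.

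Before rebooking fully, digest one spare slide with the acidic enzyme, covering one section as an enzyme-free control and adding a horseradish peroxidase spot as a positive control. If your sections are unfixed, include formalin-fixed, paraffin-embedded spare roots. Dry straight after acidic retrieval to keep the pH low. Neither change helps in every lab, so compare with your original preparation. Send us your protocol, and we can try a short acquisition at m/z 900 to 2500.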